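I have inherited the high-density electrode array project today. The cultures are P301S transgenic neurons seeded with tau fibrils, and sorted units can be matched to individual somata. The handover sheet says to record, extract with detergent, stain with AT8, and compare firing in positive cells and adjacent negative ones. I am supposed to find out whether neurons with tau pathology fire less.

Extraction can erase widespread seed-induced AT8 staining in these neurons, so my negative cells might be affected. I therefore need unseeded P301S arrays to compare their firing against. Evidence is slim and labs disagree, so I will check both activity and staining here, starting with seeded and unseeded cultures fixed before permeabilisation. If AT8 tells them apart, I will skip extraction and give diffuse or punctate staining above the unseeded baseline its own early-pathology class. If both are bright, I will identify inclusions with MC1, pFTAA or extraction and drop that class.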